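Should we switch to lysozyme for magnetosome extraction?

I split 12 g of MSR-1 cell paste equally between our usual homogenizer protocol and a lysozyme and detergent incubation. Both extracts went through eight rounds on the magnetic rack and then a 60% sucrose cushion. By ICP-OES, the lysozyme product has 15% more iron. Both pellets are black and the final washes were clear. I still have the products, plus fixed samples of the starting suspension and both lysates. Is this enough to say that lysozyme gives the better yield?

Not yet, because leaving more cells unbroken could give you that same 15%. Intact cells collect on the rack and can pass through the cushion. Only around 25–45% of their iron may be magnetite. Broken cells lose the remainder in the washes, but intact ones deliver everything to your ICP tube. Here is what I would do.

1. Measure lysis first, since it matters most. Stain your fixed samples with a permeant DNA dye and count cells by microscopy or flow cytometry. Correct for volume changes, then calculate u as cells after disruption divided by cells before.

2. For each product, calculate the ratio of measured iron to free magnetosome iron as 1 + k × u / [f × (1 − u)]. Try 0.25–0.45 for f, the magnetite share of cellular iron, and 0–1 for k, the recovery of cells relative to free magnetosomes. At k = 1, the excess is about 25–45% for 90% lysis and 9–17% for 96% lysis. If the possible bias covers your gap, you cannot claim a better yield.

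3. Look for whole cells in both products by electron microscopy. Scan many fields at low magnification, because close-ups of chains easily miss them.

4. Take two aliquots of each product. Thoroughly disrupt and rewash one, and only rewash the other. If the first loses more iron and its cells vanish, that supports carryover. This check is worthwhile because the direct evidence for the bias is limited, and the percentages above come from a mass balance.

5. If cells remain, disrupt and purify the batch again, then repeat the ICP measurement. With nearly complete lysis and a cell-free product, iron is a fair basis for comparison.

Meanwhile, I would keep mechanical lysis. Homogenization suits larger volumes and preserves chains, while about 20 minutes of cold, pulsed probe sonication is the choice for fullest release. Nano-flow cytometry alone will not settle this, since it counts each chain once and misses large aggregates.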